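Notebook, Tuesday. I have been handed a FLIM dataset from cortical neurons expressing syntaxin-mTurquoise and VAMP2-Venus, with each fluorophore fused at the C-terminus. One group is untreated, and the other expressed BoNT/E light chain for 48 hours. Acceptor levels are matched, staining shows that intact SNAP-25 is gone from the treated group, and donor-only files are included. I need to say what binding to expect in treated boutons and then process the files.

I should expect treated boutons to be near background and run the ordinary comparison of treated with untreated cells.

Boutons do keep a substantial signal after one SNARE is cut when the other two are labelled at their N-termini. Those tags detect association before fusion, which persists without the third partner, probably as binary complexes. Here the fluorophores are at the C-termini. They come together only once the proteins share a membrane, so they report post-fusion cis complexes. Two days without exocytosis should clear nearly all of those from boutons and shafts alike. I have no surviving pool to add to my prediction.

I will fit two exponentials, at about 0.5 and 3.5 ns, with incomplete decay included in the model, and take the normalised fast amplitude as the bound fraction. The donor-only files will give me the background. Untreated boutons should resemble their shafts, and both compartments should fall together after treatment. I will report that drop directly as the loss of cis complexes.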